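It is tempting to read a below-threshold well in a nucleotide-binding screen as a protein that doesn't bind. Yet selective binders can land there, probably because other proteins in the crude extract catch the probe and raise the background. Follow-up confined to hits never revisits them.

Similarly, a listener with no detectable brain response at a modulated tone's main frequency may respond at a side frequency, possibly through a difference in encoding. Scoring only the main one undercounts responders. Both tests confuse failing a criterion with being absent.

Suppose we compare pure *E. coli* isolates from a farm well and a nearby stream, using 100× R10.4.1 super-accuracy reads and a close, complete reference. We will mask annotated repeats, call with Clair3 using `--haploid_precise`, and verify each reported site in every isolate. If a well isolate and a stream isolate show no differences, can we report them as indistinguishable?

Verification here follows an automatic exclusion, so anything real but atypical is already gone. Our missed binders and listeners are SNPs that Clair3, for unknown reasons, labels heterozygous and then discards. Those dropped in all carriers, along with those under the mask, could turn a real distance into zero. Before reporting a match:

1. Call the same alignments with BCFtools, and filter each caller separately, starting near 0.8 allele frequency.
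2. Retain repeats with unique mapping and normal depth.
3. Recount both callers' pooled sites in every isolate. Assign N without a clear majority on both strands.
4. Restore heterozygous calls only with BCFtools and read support. Accepting all of them adds net error.
5. Validate mapping against Illumina, and cross-check borderline matches with polished assemblies.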